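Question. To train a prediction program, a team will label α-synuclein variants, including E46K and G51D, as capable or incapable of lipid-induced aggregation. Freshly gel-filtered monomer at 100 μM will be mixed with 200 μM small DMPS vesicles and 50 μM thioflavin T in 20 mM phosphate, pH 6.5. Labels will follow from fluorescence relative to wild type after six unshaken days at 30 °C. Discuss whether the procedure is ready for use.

Model answer. Pre-existing seeds are the usual concern, but fresh gel filtration deals with them. More troubling is that a permanent label rests on one inspection, at a time comfortable for a rapid reference. Wherever that is done, cases with long lags are pooled with cases that cannot respond. Horse neutrophils, for instance, seem weak if their oxidative burst is recorded only for as long as other mammals need, because it peaks later for reasons unknown.

Here wild type, which levels off in a day, is the rapid reference, and day six is the inspection. G51D would be labelled incapable while still in its lag, so the program would learn speed while its authors believed it was learning capacity.

The procedure is not ready. Under these conditions, slow variants can show no rise, or only provisional plateaus, for 200–300 hours and then reach fifty or more times the wild-type fluorescence. The team should read every 20 minutes for at least 400 hours, with 600 programmed and the wild-type plateau below 1% of full scale. Spare wells should go for circular dichroism and electron microscopy at 200, 400 and 600 hours, as structure can evolve at constant fluorescence. Any variant still flat at the end should be entered as "not detected by 600 hours".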